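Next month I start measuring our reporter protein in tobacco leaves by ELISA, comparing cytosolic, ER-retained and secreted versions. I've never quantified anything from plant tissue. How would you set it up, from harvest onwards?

I'd use one total soluble extraction for all three versions and a sandwich ELISA, reporting reporter per gram fresh weight and as a percentage of soluble protein. Check that your antibodies, as a pair, tolerate the different forms, since ER-retained and secreted proteins may be glycosylated and terminal tags can be clipped.

For transient expression, use at least six plants, infiltrate all constructs at the same Agrobacterium density and rotate their positions across matched leaves. Pilot harvests at three, five and seven days, as they may peak differently. For stable plants, use about ten independent lines per construct. Include empty-vector or wild-type tissue, and collect plenty for assay development.

Harvest at the same time of day, pooling discs to about 100 mg and avoiding large veins. Weigh, freeze in liquid nitrogen and store at −80 °C. Putting steel beads in suitable tubes beforehand saves handling. Grind frozen, then add 500 µL cold PBS containing 0.1% Triton X-100, 1 mM EDTA and protease inhibitors. If extracts brown, add 2% PVPP and 10 mM sodium ascorbate. Spin at 15,000 g for 15 minutes at 4 °C, aliquot the supernatant and measure protein with a detergent-compatible Bradford assay.

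Try tenfold dilutions from 1:10 to 1:100,000 initially, then run two suitable dilutions in duplicate. Prepare purified standard in equally diluted control extract, and put all constructs on each plate. Check that each version dilutes parallel to the standard and that reporter spiked in before extraction gives 80 to 120% recovery. If control leaves give colour without conjugate, suspect plant peroxidase and wash more thoroughly or switch to alkaline phosphatase.

A version can pass those checks and still be misread, because glycans or its shape once captured may change detector access. Purify a little of each from leaves, quantify by A280 and compare their curves on one plate. If responses differ, read each against its own standard. If you can't purify them, confirm differences by stained-gel densitometry or mass spectrometry.

Before ranking the constructs, run a western on supernatants and pellets, because degradation or poor extraction can look like low expression. The secreted version is especially exposed to proteases. If you also need to show that it is exported, collect apoplastic fluid separately by vacuum infiltration and gentle centrifugation.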